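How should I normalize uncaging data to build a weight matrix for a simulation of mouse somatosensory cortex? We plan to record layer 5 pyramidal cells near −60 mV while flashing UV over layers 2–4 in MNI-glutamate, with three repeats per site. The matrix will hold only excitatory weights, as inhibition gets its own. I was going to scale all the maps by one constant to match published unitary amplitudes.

**Best answer:** One constant assumes that you detect the same fraction of input everywhere. That is doubtful whenever a probe wakes both the elements being measured and others that hold them back. If the latter act sooner, they remove some signal at its source, in an amount that depends on local conditions.

Your flashes recruit parvalbumin (PV) interneurons, whose head start probably lets them stop some excitatory cells from firing. Standard maps consequently miss input, proportionally more from layer 4 than from layers 2/3. Your supposedly excitatory matrix would already contain inhibition, and the simulation would then apply it again. Scaling would preserve the distortion between layers.

Collect the maps with PV cells transiently silenced, which reveals hidden input without the epileptiform discharges you'd get from a GABA-A antagonist. Inject PV-Cre mice with Cre-dependent eNpHR3.0 halorhodopsin virus, allow 2–4 weeks, and check that the whole grid is covered. Turn on full-field 593 nm light 7 ms before each flash and turn it off 60 ms after. Take control maps from the same cells, so that you can report a ratio for each layer. Build the matrix from the silenced maps, treating them as lower bounds, and if you divide by presynaptic spike counts, measure those under the same yellow light.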